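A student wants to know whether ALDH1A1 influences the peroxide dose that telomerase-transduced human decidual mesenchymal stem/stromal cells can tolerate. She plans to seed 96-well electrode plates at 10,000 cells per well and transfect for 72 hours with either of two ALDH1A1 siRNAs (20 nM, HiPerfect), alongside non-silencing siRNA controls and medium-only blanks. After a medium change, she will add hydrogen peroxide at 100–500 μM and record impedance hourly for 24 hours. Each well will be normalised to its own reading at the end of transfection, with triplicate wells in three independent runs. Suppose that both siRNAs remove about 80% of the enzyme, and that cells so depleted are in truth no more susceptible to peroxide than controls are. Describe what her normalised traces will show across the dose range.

I picture these cells settling onto the electrodes. Ten thousand large stromal cells on roughly 0.2–0.3 square centimetres will cover much of the surface once spread, so after 72 hours I expect a confluent or nearly confluent layer. Impedance then reflects their coverage, shape and attachment. The medium change briefly disturbs them, and peroxide enters within minutes. Much of it is probably consumed within the first hours, after which cells either recover and respread or round up and detach.

I wonder whether the targeting siRNAs could leave cells sick or sparse before that challenge. Normalising each well removes a difference in starting signal, although it would not remove an ongoing decline, or the greater peroxide load per cell in a sparse well. To separate the curves appreciably, though, both siRNAs would have to cause substantial cell loss or growth restriction. At 20 nM, with controls receiving the same reagent, I have no particular reason to expect that toxicity, and two sequences are unlikely to share an off-target effect. The dense seeding also leaves little room for modest growth differences to accumulate. Her raw readings before peroxide would reveal a large deficit, so I don't see grounds to predict false sensitisation.

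I therefore expect the traces for both ALDH1A1 siRNAs to overlap the non-silencing control at each dose, within ordinary scatter. All will start at 1 and show a shared disturbance after the medium change. Towards 100 μM, they will probably stay near baseline or dip and recover. At higher doses they should fall earlier and further, with less recovery, approaching the blank if 500 μM is lethal. The exact threshold depends on the cells and the medium, but it should be the same in all three groups, with no shift to lower doses after knockdown.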